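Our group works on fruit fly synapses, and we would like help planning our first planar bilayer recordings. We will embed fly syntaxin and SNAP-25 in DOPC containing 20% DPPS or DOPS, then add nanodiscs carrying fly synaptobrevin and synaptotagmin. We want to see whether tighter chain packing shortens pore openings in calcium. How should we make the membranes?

Start from water, because bench experience, the only evidence here, is that DPPS does not dissolve in decane for painting. Keep DPPS, since substituting DOPS can change how synaptotagmins penetrate. Mix 5 µl of 30 mM aqueous lipid with 1 µl of t-SNARE liposomes, vacuum-dry over the aperture for an hour, rehydrate, unplug and reseal with plain decane. This works with syntaxin-1A/SNAP-25B and is a starting point for your fly proteins. Run DOPS first, looking for pores after adding nanodiscs, and once they appear, collect both lipid groups with that same preparation.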